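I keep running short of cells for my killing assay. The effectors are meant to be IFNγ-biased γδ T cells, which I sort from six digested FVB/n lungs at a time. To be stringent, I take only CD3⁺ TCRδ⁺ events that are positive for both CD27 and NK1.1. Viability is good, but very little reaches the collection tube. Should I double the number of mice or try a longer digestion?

First remove the NK1.1 requirement and take the whole CD27⁺ gate. That extra stringency comes from C57BL/6J mice, whose IFNγ-biased cells preferentially carry NK1.1. In your strain, the marker leans towards CD27⁻ IL-17-biased cells, especially Vγ6⁺ cells. Insisting on it throws away scarce effectors and may concentrate any Vγ6⁺ cells that slip through.

Neither NK1.1 fraction of FVB/n CD27⁺ cells is proven to secrete more IFNγ, so keep both. You can compare them by cytokine staining after stimulation. Then use your new yield to decide how many lungs you need.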